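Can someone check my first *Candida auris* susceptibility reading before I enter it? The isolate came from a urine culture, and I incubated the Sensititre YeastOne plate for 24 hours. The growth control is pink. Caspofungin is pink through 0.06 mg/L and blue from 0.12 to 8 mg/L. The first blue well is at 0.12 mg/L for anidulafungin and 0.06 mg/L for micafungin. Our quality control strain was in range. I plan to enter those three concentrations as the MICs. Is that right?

**Best answer:** Yes, enter caspofungin 0.12, anidulafungin 0.12 and micafungin 0.06 mg/L.

The time to doubt the color with this species is when caspofungin stays pink at every concentration. The dye responds to metabolism, which can continue in inhibited cells, so an isolate with wild-type *FKS1* can look highly resistant. Such a row has to be read from the well bottoms, at about 50% less growth than the control.

Your row turns blue at 0.12 mg/L and stays blue, so you have a clear endpoint and the usual rule of taking the first purple or blue well applies. There is no need to reread it by growth, which would only add a subjective, off-label judgment. Even a few pink wells reappearing at the top concentrations would not have changed your answer.

Anidulafungin and micafungin are read by color in any case. Neither exceeds 0.25 mg/L, the provisional screening value for suspecting an *FKS1* mutation, so nothing on this plate calls for sequencing. Report it through your normal procedure.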